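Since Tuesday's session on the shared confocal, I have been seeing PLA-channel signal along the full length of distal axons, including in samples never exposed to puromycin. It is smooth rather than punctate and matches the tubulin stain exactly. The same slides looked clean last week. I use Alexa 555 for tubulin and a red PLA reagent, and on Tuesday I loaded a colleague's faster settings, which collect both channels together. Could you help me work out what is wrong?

This is almost certainly Alexa 555 bleeding into the PLA channel. Its emission tail overlaps the red PLA detection window, so collecting both together produces a smooth copy of the tubulin stain, regardless of puromycin. Your slides should be fine.

1. Confirm it on a no-puromycin slide by reloading last week's settings from a saved image. If the smooth signal disappears, you have your answer.
2. Return to sequential acquisition, with only one laser active per channel. Switching between lines rather than frames usually keeps it reasonably fast.
3. If some signal remains, check the lasers and windows. Ideally, excite the PLA at 594 nm and collect at about 610 to 680 nm, with tubulin collected at about 565 to 590 nm. A 561 nm laser excites both dyes, so sequential scanning won't separate them if it is used for both.
4. Check a tubulin-only slide at your final laser power and gain. Its PLA channel should be essentially blank.

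If you cannot separate them cleanly, use spectral unmixing with single-stained controls, or move tubulin to Alexa 488 next time.

Reimage anything collected with the faster settings rather than subtracting the signal, because bleed-through can hide dim dots and distort counts. Do it soon, before the PLA fades, and save your settings under your own name.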